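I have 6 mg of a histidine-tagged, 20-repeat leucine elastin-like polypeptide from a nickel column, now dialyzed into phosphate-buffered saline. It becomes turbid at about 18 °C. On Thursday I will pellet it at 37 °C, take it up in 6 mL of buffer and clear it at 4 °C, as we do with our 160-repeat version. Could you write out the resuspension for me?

This construct needs brief warming and cold sonication. Although your long version dissolves on cooling, a short, hydrophobic chain may not disassemble until 15–20 °C below its assembly temperature. For yours, that means around freezing, so the 4 °C spin could remove product.

1. Warm just until it aggregates, centrifuge without delay and bury the tube in ice. Do not leave it on the bench.
2. Use about 18 mL of ice-cold buffer. Trouble is likelier above roughly 0.4 mg/mL, so dilute to this volume before heating too, if practical.
3. Sonicate in an ice-filled bath for 30 minutes to begin with, topping up the ice. Extra buffer alone may not free precipitated protein.
4. Examine an unspun sample by dynamic light scattering in a prechilled cuvette at 5 °C. Free chains are below about 10 nm, while aggregates reach hundreds of nanometers or more.
5. If aggregates persist, add cold buffer and sonicate again before clearing.

Labs have had differing outcomes, so confirm recovery by running both fractions of a small test spin on a gel.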